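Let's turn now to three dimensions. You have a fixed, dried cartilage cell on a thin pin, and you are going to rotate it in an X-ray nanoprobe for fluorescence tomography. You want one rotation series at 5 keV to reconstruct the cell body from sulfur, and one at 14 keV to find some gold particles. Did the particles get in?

Run the whole gold series first, and save sulfur for the end, with short exposures. Why? Because 5 keV irradiation can shrink a cell, even one you have fixed and dried. Start with sulfur, and particles riding on the surface may be carried inward before you locate them. Merge the volumes and you see uptake that never happened. A marker on the pin won't rescue you, since the cell itself has changed shape. Some groups see shrinkage and others don't, so repeat a low-energy scan on a practice cell and watch its edges.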